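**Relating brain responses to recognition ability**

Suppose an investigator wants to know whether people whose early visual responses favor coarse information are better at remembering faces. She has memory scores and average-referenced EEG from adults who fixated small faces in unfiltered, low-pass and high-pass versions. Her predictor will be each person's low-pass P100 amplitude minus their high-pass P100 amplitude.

This subtraction is meaningful only if both terms measure the same positive wave. At O1, Oz and O2, the high-pass response may instead be negative, inflating the score. Take every amplitude from PO7 and PO8, after confirming a positive peak in each condition's own waveform. The inversion is not universal, and an all-condition average cannot rule it out.

Use a common search range of 60 to 140 ms, stretched later whenever a peak needs room. Depending on the laboratory, the high-pass P100 leads or lags and is weaker or stronger, so a negative difference score can be valid.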